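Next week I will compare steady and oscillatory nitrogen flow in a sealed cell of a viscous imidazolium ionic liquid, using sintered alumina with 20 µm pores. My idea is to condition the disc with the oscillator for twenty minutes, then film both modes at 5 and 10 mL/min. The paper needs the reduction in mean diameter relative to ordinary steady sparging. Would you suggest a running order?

Steady flow in this system can give bubbles about a third smaller after oscillation than before it. Your conditioning could therefore lower the reference and erase half or more of the difference you want to publish. Reverse pulses might wet the pores, but that explanation is unconfirmed.

Mount a clean, dry disc and set up with the oscillator bypassed. At each of your two rates, wait for the steady bubble size to settle and film it. Only when both films are saved should you start oscillating. Match each rate at the cell outlet, film again, and divide the fall in diameter by the corresponding initial steady diameter.

Finish with steady flow at the same outlet rates, presented as a third condition with the time since switching. Because no recovery time is established, resting the cell is not a dependable reset. Drain, clean and fully dry it between replicates, and check that the starting diameters return.

Conditioning would suit a paper on continuous oscillatory performance alone. For your comparison, leave it out.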